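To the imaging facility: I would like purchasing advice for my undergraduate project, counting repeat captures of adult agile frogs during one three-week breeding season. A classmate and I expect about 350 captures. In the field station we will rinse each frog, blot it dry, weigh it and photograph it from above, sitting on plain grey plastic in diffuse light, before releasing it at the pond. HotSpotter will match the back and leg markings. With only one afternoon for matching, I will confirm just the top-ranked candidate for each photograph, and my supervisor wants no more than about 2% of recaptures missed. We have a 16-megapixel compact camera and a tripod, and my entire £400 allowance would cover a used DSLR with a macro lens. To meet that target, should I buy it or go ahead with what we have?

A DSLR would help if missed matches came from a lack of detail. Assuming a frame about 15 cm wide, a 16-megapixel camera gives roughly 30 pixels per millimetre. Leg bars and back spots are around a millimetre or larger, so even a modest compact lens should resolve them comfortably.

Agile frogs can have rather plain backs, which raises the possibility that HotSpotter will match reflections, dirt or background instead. Rinsing and a plain surface deal with dirt and background, but can the software tell a pigment spot from a small shadow? It compares patches of light and dark, whatever produced them. Bumpy skin could therefore supply false features, while a sitting frog folds away many of its real ones. Neither problem would yield to a sharper lens, and a true match pushed into second place is lost.

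Whether enough shading survives diffuse light to matter cannot be settled by thought. Limited experimental evidence indicates that it does, along with some gloss, and that dry animals miss first rank several percent of the time or more even when carefully posed. Submersion largely suppresses both artefacts. Freely swimming frogs still match poorly because their legs move, whereas frogs held underwater nearly always rank first within a season.

Keep the £400 and use the compact over a plain tub of shallow, clean, amphibian-safe water. Have your classmate briefly submerge each frog, gently drawing its hind legs back by the ankles into the same slightly bent pose. Photograph the whole back and legs from above, in shade without flash. The target is then realistic, though not guaranteed. Test a few recaptures verified by eye in the first week, checking that they rank first and that the matched features lie on pigment.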